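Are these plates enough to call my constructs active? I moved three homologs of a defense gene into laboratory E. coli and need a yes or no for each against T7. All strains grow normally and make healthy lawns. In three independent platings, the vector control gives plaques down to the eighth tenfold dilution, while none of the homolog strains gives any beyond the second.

Plaque counts record how many infections spread far enough to become visible. A defense that merely trims progeny numbers can leave those counts intact, so apparently weak or inactive constructs need a liquid replication assay, as would a ranking.

All three of yours cut plating by roughly a millionfold, so nothing has been overlooked for your yes-or-no question. Divide each defended titer by the vector titer, report the variation between repeats, and give a detection limit wherever no plaques appeared. You can call all three active against T7.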